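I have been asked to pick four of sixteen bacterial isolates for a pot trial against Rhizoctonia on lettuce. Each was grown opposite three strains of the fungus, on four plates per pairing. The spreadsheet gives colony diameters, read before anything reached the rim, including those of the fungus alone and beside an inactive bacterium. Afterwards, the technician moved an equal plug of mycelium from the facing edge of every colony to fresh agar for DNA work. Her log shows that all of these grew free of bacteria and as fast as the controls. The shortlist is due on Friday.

My first thought is to rank by inhibition. Is there anything here that would make that misleading? It goes wrong when some candidates kill the fungus and others merely hold it back. A colony can expand and then die, so a killer may sit halfway down the ranking. To find it, one has to move the remaining mycelium to fresh medium and compare its regrowth with that of controls.

The DNA cultures already answer that question. They came from every plate, were cut to the same size from the same position, and grew normally without bacteria. Vitality, which is 100 × treated regrowth/control regrowth, is therefore near 100 throughout, for all three strains. The suppression was reversible, and another round of transfers would add nothing. I will rank on inhibition.

1. For each strain, I will average the diameters of the fungus growing alone to get C.

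2. For each coculture plate, I will take the fungal diameter T and calculate 100 × (C − T)/C.

3. I will check that the four replicates agree, then tabulate their mean and spread separately for each strain.

4. I will do the same for the inactive bacterium. Even a harmless neighbor reduces growth, so this value is the baseline that a candidate has to beat.

5. I will order the isolates by inhibition across strains, favoring those that clearly exceed the baseline against all three.

6. I will confirm the identity and safety of the top four, replacing any that could harm plants or people with the next in line.

Friday's note will describe them as the strongest reversible inhibitors on this medium. Whether they protect lettuce is for the pots to show, and an isolate that acts only by inducing plant resistance would not have stood out on agar. The diameters I have are enough to make the shortlist.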